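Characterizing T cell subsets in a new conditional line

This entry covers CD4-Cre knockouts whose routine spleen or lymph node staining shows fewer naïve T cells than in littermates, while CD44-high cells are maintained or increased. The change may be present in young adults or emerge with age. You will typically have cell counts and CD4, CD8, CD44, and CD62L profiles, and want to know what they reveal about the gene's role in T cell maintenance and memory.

Establish the genotype of the CD44-high cells before interpreting them. When deletion puts T cells at a disadvantage, undeleted cells starting below 1% can refill almost an entire subset. Total counts then understate mutant loss, and bulk assays look misleadingly normal.

1. Count CD4 and CD8 subsets in absolute numbers near 2, 6, and 12 months of age. Percentages can rise merely because other cells vanish, and normal percentages can conceal replacement.

2. Sort naïve, CD62L−CD44+, and CD62L+CD44+ cells of both lineages from young and aged animals, and test their DNA by PCR for floxed and deleted alleles. This is the decisive step. Deletion in another subset or at another age is no substitute, and escapees can carry virtual memory markers.

3. Follow up double bands with qPCR, because band brightness is a poor measure of proportion. Calculate r = 2^(−ΔΔCt) for the floxed exon, using an unaffected locus as reference and Cre-negative floxed cells as calibrator. The share of cells with an intact copy is r for a hemizygous gene. With two floxed alleles it lies between r and min(2r, 1), since a cell may keep one or both. Exclude these cells from mutant totals.

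4. Give young mice a 14-day BrdU pulse followed by a 60-day chase, and analyze subsets known to be deleted. This helps tell reduced production from shortened persistence.

5. Transfer dye-labeled naïve cells with confirmed deletion into Rag-deficient recipients. Measure homing at day 2 so that failure to arrive is not mistaken for failure to expand, then measure division at days 4 to 7. Nondividing mutants are an unlikely source of an expanded population.

6. To examine true memory, induce deletion after the primary response, so that earlier defects do not confound the result.

7. Match the conclusion to the genotype. Gene retention means that mutants were lost and undeleted cells grew out. It says nothing about mutants becoming memory cells, and leaves open whether survival or proliferation failed. Complete deletion excludes escape and leaves altered differentiation or homeostatic expansion possible.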